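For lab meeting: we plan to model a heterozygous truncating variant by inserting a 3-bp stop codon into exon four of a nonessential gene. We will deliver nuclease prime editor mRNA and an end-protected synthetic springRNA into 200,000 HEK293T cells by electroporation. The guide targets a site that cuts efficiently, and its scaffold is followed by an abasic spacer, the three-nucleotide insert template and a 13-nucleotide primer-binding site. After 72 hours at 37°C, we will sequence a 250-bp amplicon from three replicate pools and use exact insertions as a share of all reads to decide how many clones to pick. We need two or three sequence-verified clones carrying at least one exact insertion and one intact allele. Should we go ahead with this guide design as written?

Let's start with what the guide should do. The nuclease cuts both strands, the primer-binding site anneals to the released end, and reverse transcriptase adds our three bases, which end joining then captures. We therefore need no homology arm, and HEK293T cells have the necessary repair pathway.

Could we copy onward into the scaffold and spoil the insertion? That would be a serious concern with an ordinary guide, but our abasic spacer sits where it should stop the polymerase after the third base. End protection addresses degradation, 13 nucleotides is a reasonable priming length, and we know the site cuts. We will probably still get imprecise junctions, but counting only exact insertions keeps them from passing as successes.

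Could the amplicon flatter us? Large deletions would drop out, so the share of reads may overstate the share of alleles. That is tolerable for planning, and a clone showing both insertion and wild-type reads gives positive evidence of both required sequences. Extra gene copies in HEK293T are also compatible with our criterion of at least one of each.

The weaker link is assuming that a cell with an insertion keeps an intact allele. With efficient cutting, cells that receive enough editor may have every copy altered, while the wild-type reads come mostly from cells that received little. Pooled reads cannot tell us which alleles share a cell, so a good insertion rate might yield few usable clones. That is a risk to our picking estimate, though it gives us no reason to change the guide's architecture, and clone sequencing will expose it.

We should go ahead with the guide as written, taking it that the stop is designed in frame. We can be fairly confident of exact insertions with little scaffold incorporation, but less sure of heterozygote yield. As our one precaution, we should treat the calculated clone number as a minimum and keep spare plates growing until two or three clones are verified.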